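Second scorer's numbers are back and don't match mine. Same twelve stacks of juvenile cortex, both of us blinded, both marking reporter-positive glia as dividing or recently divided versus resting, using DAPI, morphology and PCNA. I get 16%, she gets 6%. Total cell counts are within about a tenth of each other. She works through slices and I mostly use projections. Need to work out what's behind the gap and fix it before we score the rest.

My best bet is that projections are inflating my count. Cells at different depths can collapse into an apparent pair, and a neighbour's PCNA can land on a reporter-positive cell. Our similar totals point to classification as the problem, though her 6% isn't automatically right.

To check, I'll pull about 30 disputed cells and some agreed ones, review them with her in orthogonal views, and note what drove each call.

- If pairs separate or PCNA belongs to another nucleus, it's projection error, and I switch to slices.
- If we disagree on faint PCNA, we need fixed display settings and a threshold set against resting nuclei and a positive region such as the subventricular zone.
- If we disagree on real, PCNA-negative pairs, it's our definition. Sister glia can stay together long after division, so proximity can't establish "recently divided".

I'll write a one-page guide with example images, scoring PCNA positivity, mitotic figures and adjacent pairs separately, all in slices. Then we'll independently score three or four fresh stacks, saving coordinates in Fiji's Cell Counter so we can compare cell by cell. I'll aim for kappa around 0.8, since raw agreement flatters us when most cells are resting, before rescoring the twelve and continuing.

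If PCNA stays ambiguous, I'll stain spare sections for Ki67 and use EdU in future animals to date divisions.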